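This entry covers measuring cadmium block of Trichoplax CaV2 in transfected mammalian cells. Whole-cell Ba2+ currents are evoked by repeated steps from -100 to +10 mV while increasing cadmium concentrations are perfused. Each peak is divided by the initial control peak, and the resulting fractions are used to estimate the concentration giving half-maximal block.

1. Precede every test step directly with 50 ms at -200 mV. This stops the channel's pulse-by-pulse loss of Ba2+ current, which would otherwise be counted as block.
2. Begin with 30 s intervals, but never substitute waiting for the prepulse. The loss persists through 60 s rests at -100 mV.
3. Confirm constant peaks and leak before dosing, because -200 mV can weaken seals.
4. Retain the prepulse through dosing and washout so that responses are comparable. Report it, since voltage can itself influence block.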